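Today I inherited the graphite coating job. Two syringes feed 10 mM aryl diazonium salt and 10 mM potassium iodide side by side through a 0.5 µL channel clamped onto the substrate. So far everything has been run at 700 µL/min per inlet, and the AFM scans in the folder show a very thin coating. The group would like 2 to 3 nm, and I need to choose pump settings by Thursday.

First I must bracket the flow where thickness peaks. Simply slowing right down could leave another monolayer, apparently because iodine accumulates and destroys the aryl radicals. Residence time is channel volume divided by total flow, so a starting guess of 0.2 seconds means 75 µL/min per inlet. That guess rests on one geometry, so I'll try 25, 75 and 225 for five minutes each and compare AFM heights at the same position. Then I'll hold the best flow and extend the run, allowing up to a couple of hours because later layers grow slowly.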